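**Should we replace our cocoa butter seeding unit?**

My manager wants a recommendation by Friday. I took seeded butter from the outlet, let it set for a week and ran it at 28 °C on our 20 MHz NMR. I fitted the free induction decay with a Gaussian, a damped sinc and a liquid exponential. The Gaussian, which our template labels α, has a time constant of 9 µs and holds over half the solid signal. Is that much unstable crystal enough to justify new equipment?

Your 9 µs is suspiciously short for α. That Gaussian is probably collecting β/β′ signal that one sinc missed, so postpone the purchase.

Rerun with CPMG echoes after the free induction decay, and fit non-negative amplitudes across fixed distributions. Allow α Gaussians, exp[−½(t/T)²], only at 11–13 µs. Pool as β/β′ the sincs (0.145–0.190 rad/µs, Gaussian damping calibrated near 0.063 µs⁻¹) and extra 17–45 µs exponentials. Include exponentials for semisolid (50 µs–2 ms) and liquid (2 ms–1.2 s).

Compare the summed amplitudes, then get diffraction before deciding, because these semi-quantitative fractions cannot distinguish β from β′.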